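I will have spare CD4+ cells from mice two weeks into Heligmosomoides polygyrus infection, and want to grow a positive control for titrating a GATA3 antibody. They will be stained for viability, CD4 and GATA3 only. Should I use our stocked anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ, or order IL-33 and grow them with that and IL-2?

You would be giving a priming stimulus to cells that have already had one, which can change the sort of cell you recover. With these donors, anti-CD3/CD28 lowers the frequency and number of ST2+ tissue-resident-like Th2 cells, even in IL-33, for reasons still unknown. Anyone seeking that population should use IL-2 and IL-33 without the antibodies.

Your titration, though, depends only on having cells that contain GATA3. Standard polarization expands such cells, and their lack of ST2 will not change which dilution best separates signal from background.

Use the reagents you have. Polarize as usual, fix and permeabilize with your transcription factor buffer, and stain equal cell numbers across a twofold dilution series. Include GATA3-low cells, and choose the dilution with the best separation.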